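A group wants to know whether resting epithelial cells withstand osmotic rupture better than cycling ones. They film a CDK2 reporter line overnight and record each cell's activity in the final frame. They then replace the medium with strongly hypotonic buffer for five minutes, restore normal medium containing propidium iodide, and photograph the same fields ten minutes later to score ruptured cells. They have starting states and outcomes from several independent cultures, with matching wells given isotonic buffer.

The right comparison follows from what can happen between labeling a cell and scoring it. A resting cell survives with probability Sq. A cycling cell either enters quiescence, with probability f, and survives with probability Sc, or keeps cycling and survives with probability Sp. The expected difference between the starting groups is therefore

D = Sq − [f × Sc + (1 − f) × Sp].

If Sc equals Sq, this becomes (1 − f)(Sq − Sp). During a stress lasting a day or two, f can be large enough to conceal most of a real benefit. Such experiments need continued CDK2 tracking and a separate class for converters.

Here the outcome is recorded fifteen minutes after the challenge begins. Settling into quiescence takes hours, so f is effectively zero and D = Sq − Sp. The starting labels describe the cells for the whole test, and the ordinary two-group comparison is correct.

1. Label each cell from its overnight trace, using a cytoplasmic-to-nuclear cutoff calibrated on untreated cells. Require sustained low activity for the resting label, since newborn cycling cells are also briefly low.

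2. Match every labeled cell to the final photograph and score dye-positive nuclei as ruptured, without looking at the labels. Record detached cells separately, and check whether counting them as dead changes the answer.

3. Within each culture, divide intact cells by starting cells for each group, and subtract the cycling proportion from the resting proportion.

4. Calculate the same difference in the isotonic wells and subtract it, to allow for damage from handling.

5. Report the mean difference and its confidence interval, treating independent cultures as the replicates.

A narrow interval around zero means that resting cells have little or no advantage against immediate rupture. A positive difference shows that they resist it better, although associated traits such as cell size could be the reason.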